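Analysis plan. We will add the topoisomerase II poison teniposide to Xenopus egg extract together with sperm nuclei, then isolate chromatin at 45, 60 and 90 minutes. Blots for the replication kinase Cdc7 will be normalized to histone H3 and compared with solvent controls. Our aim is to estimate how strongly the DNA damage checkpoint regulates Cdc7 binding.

A solvent comparison cannot isolate the checkpoint's contribution. In this extract, a related poison, etoposide, given at 300 µM with sperm, stunts nuclei and lowers chromatin Cdc7, and the loss survives checkpoint inhibition. Laboratories differ on this, but similar behavior by teniposide would inflate our estimate.

We will therefore dose at 0 and 30 minutes, with and without the checkpoint inhibitor caffeine (5 mM), measuring Cdc7, nuclear size and checkpoint activation. If only early dosing produces small nuclei or caffeine-resistant Cdc7 loss, and late dosing still activates the checkpoint, we will adopt the 30-minute addition.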